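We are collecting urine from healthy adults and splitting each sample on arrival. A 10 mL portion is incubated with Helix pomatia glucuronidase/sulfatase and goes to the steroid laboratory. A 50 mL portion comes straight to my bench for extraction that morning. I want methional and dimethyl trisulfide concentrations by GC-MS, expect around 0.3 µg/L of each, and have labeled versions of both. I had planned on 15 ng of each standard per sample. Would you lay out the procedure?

Use 15 ng of each standard, as you planned. Much larger spikes are needed when odorants are measured in urine that has been incubated with the snail enzyme, because that treatment can raise these two compounds tenfold or more even though neither has an obvious conjugation site. Your enzyme goes only into the steroid portion. The urine you extract never meets it, so the ordinary calculation applies.

1. Calculate the spike as expected concentration × aliquot volume. Here, 0.3 ng/mL × 50 mL gives 15 ng. Make one working mixture that delivers this amount of both standards.

2. Prepare calibration mixtures at analyte-to-standard ratios from 1:5 to 5:1. With your spike, these cover 3 to 75 ng per aliquot, or 0.06 to 1.5 µg/L. Plot peak area ratio against amount ratio for each compound.

3. Set aside a little urine for creatinine if you want to compare donors independently of urine dilution. Add the standards to the fresh 50 mL aliquot and mix well.

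4. Stir with dichloromethane for 30 minutes, then isolate the volatiles by solvent-assisted flavor evaporation. Dry the organic phase and concentrate it gently. Carry a water blank through the same steps.

5. Run the extracts and check retention times and ion ratios for signs of coelution, which matters at these trace levels.

6. Read the amount ratio from the calibration line, multiply by 15 ng, and divide by 50 mL. The result in ng/mL is numerically the same as in µg/L.

7. Take several individual urines through the procedure before starting the full series. If their ratios cluster far from 1:1, move the spike accordingly. People differ widely, so expect to repeat an occasional sample with more or less standard, and keep spare urine for that purpose.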